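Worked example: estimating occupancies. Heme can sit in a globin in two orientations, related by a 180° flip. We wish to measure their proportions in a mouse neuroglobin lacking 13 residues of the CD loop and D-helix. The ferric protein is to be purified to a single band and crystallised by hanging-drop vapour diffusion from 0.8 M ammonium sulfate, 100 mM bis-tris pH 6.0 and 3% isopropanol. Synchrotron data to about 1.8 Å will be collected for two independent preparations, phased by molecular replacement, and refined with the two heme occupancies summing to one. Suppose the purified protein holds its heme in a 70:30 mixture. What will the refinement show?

I start with the 70:30 mixture in the tube. Any heme lost or reoriented during purification is already reflected in that figure, and apoprotein hidden in the single band would lower total occupancy without directly changing the ratio. In the drop, ferric heme held between two histidines should stay bound at pH 6.0 in ammonium sulfate and only 3% isopropanol.

Next, some protein enters the crystal and the rest stays in the mother liquor. Could packing select one orientation, or reshape the pocket to favour it? Turning 70:30 into 90:10 takes only about 3 kJ/mol, so I can't exclude that. But the lattice has to feel the difference. The flip mainly exchanges methyl and vinyl positions inside the pocket, leaving the propionates and protein surface much alike. The deletion may expose the heme edge more, but selection would still need a contact that distinguishes the isomers, and nothing here points to one. I expect both to be incorporated about equally well.

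In the beam, the iron may be photoreduced, but heme cannot flip in a cooled crystal. Finally, the two porphyrins overlap heavily, so the ratio rests largely on a few vinyl carbons, whose occupancies trade off against their B-factors. At 1.8 Å a 30% component should be detectable, with an uncertainty of roughly ten percentage points.

I therefore expect both preparations to show two heme orientations, refining near 0.7 and 0.3, with the major one roughly between 0.6 and 0.8. I would confirm the minor vinyls in omit maps, keep the two hemes' B-factors comparable, and report approximately 70:30.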